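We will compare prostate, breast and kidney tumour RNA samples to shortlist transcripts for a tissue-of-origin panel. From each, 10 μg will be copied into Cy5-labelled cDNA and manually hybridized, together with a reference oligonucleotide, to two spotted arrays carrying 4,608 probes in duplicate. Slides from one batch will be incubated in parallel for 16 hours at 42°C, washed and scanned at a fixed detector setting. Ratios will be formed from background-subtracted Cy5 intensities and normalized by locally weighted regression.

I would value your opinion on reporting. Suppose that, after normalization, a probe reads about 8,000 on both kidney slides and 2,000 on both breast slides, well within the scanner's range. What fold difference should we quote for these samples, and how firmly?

The arithmetic gives 8,000 over 2,000, so I want to check whether intensity is proportional to abundance and comparable between slides.

Could the spot fill up even though the scanner has headroom? Ten micrograms of total RNA contains roughly 200 ng of mRNA, so a transcript at one part in ten thousand supplies a few tens of millions of molecules at most. A spot holds very roughly a hundred million to a billion probes. In 16 hours, cDNA diffuses only a millimetre or two, so just a small fraction of those targets reaches it. Probe should be in ample excess, and although hybridization will be incomplete, equal incubation times should capture about the same fraction from each sample. Saturation is unlikely unless the transcript is exceptionally abundant.

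I also wonder about differences in spotted DNA and hybridization efficiency, since the ratios use Cy5 alone and the reference oligonucleotide does not correct them. Normalization removes overall and intensity-dependent differences, leaving local ones. For one batch processed in parallel, I would roughly expect those to be 10 to 30%. Creating this result from nothing would need a 300% excess at this probe, recurring on both kidney slides relative to both breast slides. With duplicate spots and agreeing slides, that is implausible, so this variation affects the precision without overturning the difference.

I would quote about fourfold higher in the kidney sample than in the breast sample, a log2 ratio of about 2. I would be firm about the direction and approximate about the size, with three- to fivefold as a rough guide until the spread across the replicate arrays supplies a proper interval. Any cross-hybridization would tend to make it an underestimate. That is enough to shortlist the transcript, with the figure describing these two RNA samples until independent tumours show that it generalizes.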